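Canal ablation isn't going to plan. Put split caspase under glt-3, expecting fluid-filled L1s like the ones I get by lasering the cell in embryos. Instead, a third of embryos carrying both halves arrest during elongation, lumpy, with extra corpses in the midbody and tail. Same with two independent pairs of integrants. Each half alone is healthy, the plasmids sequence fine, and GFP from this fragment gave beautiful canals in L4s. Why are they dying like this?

Most likely the caspase is killing other cells, because glt-3, although described as canal-specific, also drives expression elsewhere in embryos. Lumpy elongation arrest with midbody and tail corpses suggests hypodermis, possibly muscle. Clean L4 expression wouldn't reveal a brief embryonic burst, which can be enough to kill. Independent integrants and healthy single halves argue against insertion effects, and your laser results show that losing the canal cell alone doesn't do this.

To see which cells your fragment hits, image the GFP strain from before bean stage through threefold, with generous exposure and ideally a red junction marker such as DLG-1. Then follow a few embryos carrying both halves by DIC. GFP where the extra corpses appear would largely settle it. If you see none, try smFISH for the transgene, since weak, brief expression can escape detection by fluorescence.

The best fix is to put one half under a cleaner canal promoter, such as the 785 bp upstream of the T28H11.8 start codon, so that only cells expressing both die. Avoid pgp-12, whose own stray embryonic expression could overlap with that of glt-3. T28H11.8 comes on several hours after the cell is born, so some canal may form before the kill. Check its embryonic pattern first, then cross it to your existing complementary integrant. Alternatively, drive one half with a heat shock promoter and pulse after the stray expression has faded, accepting a later kill.

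Look at the hatchlings you already have for fluid accumulation and canal loss, which would confirm that the caspase works there. They may have other cells missing, though, so use the laser for data meanwhile.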